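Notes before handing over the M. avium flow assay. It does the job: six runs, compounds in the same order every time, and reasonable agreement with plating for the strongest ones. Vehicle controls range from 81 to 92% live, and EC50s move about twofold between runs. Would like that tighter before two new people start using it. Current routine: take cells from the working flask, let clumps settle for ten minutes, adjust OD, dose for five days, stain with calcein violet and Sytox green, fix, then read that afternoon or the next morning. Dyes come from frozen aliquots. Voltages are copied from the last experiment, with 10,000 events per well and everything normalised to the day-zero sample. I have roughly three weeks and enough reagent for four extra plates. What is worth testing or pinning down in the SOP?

Twofold is respectable for this assay, so I'll aim for modest tightening. My best bet is the state of the working flask, since ageing mycobacteria can turn double positive while remaining culturable, followed by the variable wait after fixation.

1. Plate one will compare my usual flask with a culture started from a frozen seed lot and harvested at OD 0.4 to 0.6, using one reference compound in triplicate. I need to start that culture now.
2. I'll split those fixed samples and read them that afternoon and the next morning, stored cold and dark. Any shift means specifying one reading window.
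3. Plates two and three will repeat the chosen conditions with independent cultures in week two.
4. Plate four goes to the new people, working from the SOP alone.

Before using any reagent, I'll reanalyse the six runs against their day-five vehicle controls, which allows for ageing and may remove some spread. Day zero stays as a quality check. I'll also draw the Sytox boundary around the whole live cluster in dual-stained vehicle wells, because a boundary set on unstained cells can clip it.

The SOP will specify that gating rule, settling tube and sampling depth, matched DMSO, medium-only edge wells, single-use dye aliquots, and staining and fixation times. Bead targets will replace copied voltages, and 10,000 events is plenty if they're gated singlets. Every plate gets a killed control and the reference compound, with provisional acceptance limits of at least 80% live in vehicle and a reference EC50 within twofold of its running geometric mean.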